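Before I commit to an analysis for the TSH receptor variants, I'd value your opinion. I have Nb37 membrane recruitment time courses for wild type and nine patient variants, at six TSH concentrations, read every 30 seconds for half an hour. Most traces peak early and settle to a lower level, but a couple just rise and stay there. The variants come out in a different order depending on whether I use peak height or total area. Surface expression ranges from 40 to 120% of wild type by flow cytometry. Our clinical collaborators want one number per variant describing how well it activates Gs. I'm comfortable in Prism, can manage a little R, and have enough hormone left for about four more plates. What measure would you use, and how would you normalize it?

I would report Δlog(Emax/EC50) relative to wild type, calculated from the initial rate of Nb37 recruitment, but first check that the early signal is Gs. Peak and area weight the later decline differently, whereas initial rate mainly reflects activation and suits both trace shapes. However, Nb37 can also report a fast, brief Gq/11 signal, and the TSH receptor couples to Gq/11 at high TSH. That might explain your peaks, though it needs testing for this receptor.

Spend one plate on all ten receptors with vehicle or top-dose TSH, pretreated for 30 minutes with the Gq/11 inhibitor YM-254890 (1 µM, kept present throughout) or matched DMSO. If the traces match, your existing data stand. Otherwise, include inhibitor in the remaining plates and score only those.

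Normalize each well to baseline, subtract the matching vehicle, and fit rise-and-fall or rise-to-plateau curves in Prism. Plot initial rate against TSH concentration, then subtract the same plate's wild-type log(Emax/EC50) from each variant's. If the rise spans fewer than about four readings, use the mean response over a fixed early window, such as five minutes. If six concentrations don't define the EC50s, report the top-dose response as a percentage of wild type.

Don't divide by surface expression, since signaling rarely scales proportionally and poor expression may be the patient's defect. Instead, use the other three plates for independent repeats, each with all ten receptors, vehicle wells and three extra wild-type DNA amounts spanning 40 to 120% expression by flow. That shows which variants underperform for their expression.

Give the clinicians the antilog as a percentage of wild type, with a confidence interval and expression alongside. Flag the sustained responders, and check basal cAMP, which needs no hormone, because baseline normalization hides constitutive activity that matters clinically for this receptor.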